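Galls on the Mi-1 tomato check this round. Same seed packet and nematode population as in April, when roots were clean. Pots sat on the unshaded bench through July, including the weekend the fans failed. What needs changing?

The root temperature needs changing. Mi-1 becomes unreliable when soil rises above about 28 °C, and pots in July sun can run well above air temperature even with the fans working. A hot weekend, especially soon after inoculation, is enough to let juveniles establish, and they keep developing once things cool down. With the same seed and nematodes giving clean roots in April, I wouldn't replace either.

Rerun with fresh seedlings and hold the soil at 22 to 26 °C, from several days before inoculation onwards. A growth room is easiest, and if space is short, use it for the first two or three weeks. Otherwise, put up 40 to 50 percent shade cloth, use white or double pots, and wait for cooler weather if that isn't enough. Put a logger probe at root depth in a pot on the sunniest edge, and check the daily peaks for a few days before committing plants. Add a high-temperature alarm that reaches someone's phone and works without mains power.

Use your April inoculum dose, with six or so plants each of the Mi-1 check and a susceptible tomato such as Rutgers or Moneymaker. Score galls and egg masses after six to eight weeks. Take the inoculum from your stock on susceptible plants, since using the galled check roots could select for virulence.

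Treat this round as invalid for resistance calls, and don't discard any entries because they galled. Anything that stayed clean while the susceptible check galled heavily is worth retesting, as it may have heat-stable resistance.

If the check still galls with the soil logged below 28 °C, look at the pattern. An occasional heavily galled plant suggests stray seed or a labelling error, which an Mi-1 marker such as Mi23 will settle. Galling on all of them suggests a virulent population or contamination with a species that Mi-1 doesn't control, such as Meloidogyne enterolobii or M. hapla. Have the species identified then, and restart from a verified culture.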